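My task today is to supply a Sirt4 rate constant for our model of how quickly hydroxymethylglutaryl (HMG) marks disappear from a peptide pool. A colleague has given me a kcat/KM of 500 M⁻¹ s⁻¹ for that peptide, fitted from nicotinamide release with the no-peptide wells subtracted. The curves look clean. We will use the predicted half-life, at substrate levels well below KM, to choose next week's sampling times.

Entering 500 unchanged would probably make my half-life about 2.5-fold too short. HMG peptide prompts Sirt4 to split NAD⁺ while the mark stays on, and peptide-free wells cannot reveal that. I need f, the deacylated peptide measured by calibrated HPLC divided by net nicotinamide from the same incubation. If f holds across times and concentrations, my half-life is ln 2/(f × 500 × [E]) seconds, with enzyme in molar units. I will pencil in 0.4, giving 200 M⁻¹ s⁻¹, but that fraction is weakly established, so I will measure ours before scheduling.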